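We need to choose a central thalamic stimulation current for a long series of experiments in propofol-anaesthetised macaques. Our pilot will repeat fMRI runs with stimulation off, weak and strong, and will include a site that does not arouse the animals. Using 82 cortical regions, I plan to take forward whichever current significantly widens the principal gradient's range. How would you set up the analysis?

Your rule could let the embedding kernel pick the current. In anaesthetised macaques, BrainSpace's MATLAB defaults detect widening with weak central thalamic stimulation but give no clear answer for stronger, more arousing stimulation. Cosine detects widening at both levels. Neither kernel gives a significant increase at a non-arousing site.

Declare a primary pipeline before the pilot. Then process every run four ways: the default normalized angle kernel keeping 10% of connections, cosine keeping 10%, and normalized angle keeping 50% and 90%. Use alpha 0.5 throughout.

For each pipeline and current, subtract the stimulation-off range and divide by the scan-to-scan standard deviation within animals. Examine movement and graph connectedness too, as cosine may partly respond to a sparse graph nearly breaking apart. Adopt an alternative for the long series only if its effects point the same way and are reliably bigger in quiet, well-connected runs. Failing that, retain your declared pipeline and make no sensitivity claim.

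Report all four versions, and keep the strong current in contention until you have compared those standardized effects.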